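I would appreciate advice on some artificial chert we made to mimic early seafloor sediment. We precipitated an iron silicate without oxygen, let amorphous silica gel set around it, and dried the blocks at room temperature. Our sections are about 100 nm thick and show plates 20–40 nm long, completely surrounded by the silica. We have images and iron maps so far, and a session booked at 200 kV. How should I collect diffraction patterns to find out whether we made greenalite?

A diffraction pattern contains scattering from everything along the beam path, but only crystalline material contributes sharp spots. In natural chert, the quartz around a small grain supplies strong reflections and double diffraction, which is why one amorphizes it under the beam before indexing. Your host is dried gel and is already amorphous. It will contribute a broad halo near 4 Å, so conventional low-dose work is appropriate, and preliminary irradiation would only put the plates at risk.

Calibrate against a diffraction standard, then search under weak illumination for plates standing edge-on. Place a small selected-area aperture over one, refine the tilt, and record straight away, blanking between exposures. Your camera length and beamstop must leave spots separated by 0.43 nm⁻¹ distinguishable.

Measure spacings and angles for several plates. A 7.2 Å layer spacing narrows the product to a family of silicates, and an accompanying superlattice near 23 Å supports greenalite specifically. Collect X-ray spectra as well, but reserve silicon ratios for any plates that span a thin edge, because the gel contributes silicon.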